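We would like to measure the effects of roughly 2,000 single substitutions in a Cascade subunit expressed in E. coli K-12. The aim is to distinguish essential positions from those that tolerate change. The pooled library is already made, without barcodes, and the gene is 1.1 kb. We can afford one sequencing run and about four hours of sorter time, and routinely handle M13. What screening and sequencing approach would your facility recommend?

I would use sort-seq with a GFP target plasmid, followed by full-length PacBio HiFi sequencing. M13 makes a weak pooled selection because infected cells survive, so save it for testing phage protection in individual variants.

Express the library near native levels in a strain lacking that subunit, with Cas3, the other subunits and a targeting spacer supplied. Use heterologous promoters, since H-NS silences the native cas operon. Put the protospacer and a consensus PAM on the GFP plasmid, then induce without selecting for it, so functional variants lose fluorescence. Keep the system tightly repressed beforehand, and aim for at least 200,000 transformants per replicate.

First run wild type, a null and a non-targeting spacer on an analyser, and choose the earliest time that separates them cleanly, because longer induction hides partial defects. Then sort two independent replicates into dark, intermediate and bright bins. At 5,000 events per second, an hour each gives ample coverage and leaves time for setup. Record the fraction in each bin and keep the unsorted input.

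Amplify the gene from each sample with indexed primers and a high-fidelity polymerase, using about 15 cycles to limit chimeras. Include a wild-type plasmid to measure errors. Aim for 400,000 reads per sample, or roughly 200 per variant. Whole-gene reads make barcodes unnecessary and expose secondary mutations. If only Illumina is available, use five overlapping amplicons with paired 250-base reads and about 20 million pairs overall, accepting that mutations outside each tile will be invisible.

Score variants by their distribution across bins, weighted by cell fractions and scaled to wild type and nulls. With only five or six substitutions per position, call a position essential when chemically different replacements fail in both replicates. Retest about 20 variants by transforming pre-induced cells with target, escape-mutant and empty plasmids, with westerns to identify unstable proteins. Any reproducible, target-specific drop in colonies means some activity remains. M13 plaquing in an F-positive host shows which variants still protect against phage, but cannot confirm a null, because weakened Cascade can look dead on plaques while still restricting plasmids.

If you mainly care about DNA binding, or plasmid loss separates poorly, omit Cas3 and target the GFP promoter to measure repression instead.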